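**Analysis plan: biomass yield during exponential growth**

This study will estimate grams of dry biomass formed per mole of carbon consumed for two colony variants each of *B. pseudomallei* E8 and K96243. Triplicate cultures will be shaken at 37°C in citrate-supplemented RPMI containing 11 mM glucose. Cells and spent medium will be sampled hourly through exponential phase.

Glucose and gluconate will both be quantified by proton NMR in every sample from every variant. Gluconate transiently reaches approximately 30–90% of supplied glucose in this system, even where no glucose dehydrogenase is annotated. Using glucose disappearance would thus inflate consumption and understate yield.

The denominator will be six times the decrease in combined moles of glucose and gluconate, plus carbon removed as citrate and amino acids. Where the combined pool shows no clear decrease, we will report no detectable net consumption of glucose carbon, however far glucose itself falls.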